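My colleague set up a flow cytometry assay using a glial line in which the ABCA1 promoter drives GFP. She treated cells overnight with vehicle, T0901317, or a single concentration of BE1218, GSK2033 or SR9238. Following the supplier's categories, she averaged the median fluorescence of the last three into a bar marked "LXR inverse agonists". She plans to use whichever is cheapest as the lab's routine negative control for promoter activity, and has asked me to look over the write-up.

The combined bar should be split before anyone chooses a control. It assumes that three compounds act alike because they share a description and a biphenyl sulfone scaffold. That family contains both activators and suppressors. In astrocytoma cells, BE1218 can raise ABCA1 reporter activity partway while GSK2033 and SR9238 lower it. An average would conceal this, and the cheapest bottle could turn out to be an inducer. Reading GFP in a cytometer does nothing to remove that risk.

She should first replot the existing samples individually against vehicle. She should then collect concentration-response curves in the same line and medium, starting at or below 1 µM, with vehicle and a T0901317 curve in every run. Using the median fluorescence of live single cells, she can score each sample as 100 × (compound − vehicle)/(T0901317 maximum − vehicle).

Curves that level off near 100 mark full agonists, those with lower positive plateaus mark partial agonists, and those below zero mark suppressors. The score at the routine working concentration determines the group. Differences within replicate error should stay unranked, and price matters only among confirmed suppressors.

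For supporting evidence, she can measure SRC1 recruitment to LXRα and LXRβ by TR-FRET, giving more weight to LXRβ potency. Complete recruitment need not mean complete induction, so efficacy still comes from the cells. Any non-recruiter should be retested against 3 µM 24-hydroxycholesterol for antagonism. Corepressor displacement is no substitute, because SR9238 shows it while suppressing transcription.

Finally, she should verify endogenous ABCA1 mRNA and viability. The write-up should say "suppressor", because blocking endogenous sterols would also lower the signal, and should note that T0901317 and reportedly GSK2033 act on other nuclear receptors. The evidence on BE1218 is narrow and at odds with earlier reports, so her assignments will need rechecking for other cells or promoters.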